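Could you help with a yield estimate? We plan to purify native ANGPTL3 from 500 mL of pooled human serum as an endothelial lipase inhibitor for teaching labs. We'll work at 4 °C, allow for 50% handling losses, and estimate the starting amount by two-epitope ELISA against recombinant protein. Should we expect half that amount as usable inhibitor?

Your budget counts everything detected as the product you want, and such totals run high when something else contributes. Rehydration scores do this when they count all fluid not urinated as retained, including water lost in stool.

Your uncounted complication is full-length monomer. It appears to be the commonest form in serum and cannot inhibit the lipase, whereas your standard is mostly active trimer. The ELISA sees both, so expect under half your projected yield, possibly far less, which you might wrongly blame on purification.

Assay the pool using one N-terminal monoclonal for both capture and detection, which excludes monomers. Check that size-fractionated serum gives a single early peak, raised by spiked wild-type trimer but barely by monomeric L124A. Then apply your 50% allowance to that trimer figure.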